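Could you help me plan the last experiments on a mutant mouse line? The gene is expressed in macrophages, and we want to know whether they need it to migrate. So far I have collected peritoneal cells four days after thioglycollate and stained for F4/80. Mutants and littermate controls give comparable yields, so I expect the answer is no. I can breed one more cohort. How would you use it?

Spend it on stimulated exit and a direct motility assay. Late yields reflect arrivals and losses together, so cells that do both slowly may reach ordinary numbers. How commonly this occurs is unknown, but repeating your count cannot exclude it.

1. Pilot your LPS batch under the conditions below. Without a clear fall in wild-type macrophages, the experiment is uninterpretable.
2. Set equivalence margins for both assays and size the cohort. For 80% power, allow about 32s²/(ln Q)² mice per arm, where s is the pilot standard deviation of natural-log counts and Q is the fold difference in retention you want to detect.
3. Give 1 mL of 4% thioglycollate intraperitoneally. On day 4, randomize within genotype to intraperitoneal LPS (1.25 µg in 250 µL) or PBS.
4. Lavage four hours later. This short window is the key, because it leaves little time for new arrivals to mask losses. Obtain absolute numbers of live F4/80-positive macrophages, gating out eosinophils.
5. Calculate each genotype's retention as its LPS geometric mean divided by its PBS geometric mean. Regress log counts on genotype, treatment and their interaction. Exponentiate the interaction to get Q, mutant over wild-type retention. A value above 1 suggests impaired exit.
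6. Run transwells even if every count looks normal, using about six mice per genotype. Seed 100,000 LPS-unexposed macrophages in serum-free medium with 0.5% BSA over 5 µm pores, with or without 10 ng/mL MCP-1 below. Count the underside at 18 hours, comparing basal and stimulated wells separately.
7. Conclude that migration is altered if Q's confidence interval excludes 1 and the transwells agree, or normal under these conditions if both intervals fit your margins. Anything else is inconclusive or assay-specific.

If the assays conflict, examine viability and LPS-induced cytokines, since death, adhesion, clotting and altered LPS sensing can also change recovery.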